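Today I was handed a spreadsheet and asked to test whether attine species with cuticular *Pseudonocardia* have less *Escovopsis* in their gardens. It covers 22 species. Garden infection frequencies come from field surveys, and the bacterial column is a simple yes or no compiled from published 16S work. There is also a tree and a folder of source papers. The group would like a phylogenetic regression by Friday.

The regression depends on what each "yes" means. Infection was measured in nature, so my predictor must describe wild cuticles. A laboratory colony can carry *Pseudonocardia* that it picked up indoors, and I can't extend the strain fidelity of *Acromyrmex* to everything else. Even a wild ant, if crushed whole, may be positive because of nearly identical gut bacteria. Such errors could cluster by lineage and either create or hide an association.

So I'll start with the folder, noting captivity time, tissue, detection method and colony count for each record. Then I'll split the column into cuticular *Pseudonocardia*, gut *Pseudonocardia* and cuticular Actinobacteria. Descriptions of blooms or glands won't count toward the genus.

Recoding comes next and matters most. I'll enter yes for consistently positive field cuticles and no for adequately sampled negative ones. A captive positive won't overturn that no, and I'll flag it as probably acquired in the laboratory. Anything supported only by captive or whole ants becomes unknown.

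I'll check faint detections against blanks and known wild carriers, remembering that real symbionts needn't dominate. Beside each negative I'll put 1 − 0.05^(1/n), the 95% upper prevalence bound for n independent colonies with reliable detection. I also need the bacterial and garden populations to match, because an absence only covers the place and body site examined.

Then I'll fit the model under progressively stricter criteria and see whether contradictory records drop away. I'll rerun it with rarefied and unrarefied counts, and with sporadic carriers switched between states.

If too few species survive, Friday's report will say so and request young workers and foragers preserved at several nests per species, with propleural plates and guts sequenced separately and uncultured. I can't apply a correction factor, because acquisition rates are unknown. Following the same colonies from collection into captivity would let us check for it ourselves.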